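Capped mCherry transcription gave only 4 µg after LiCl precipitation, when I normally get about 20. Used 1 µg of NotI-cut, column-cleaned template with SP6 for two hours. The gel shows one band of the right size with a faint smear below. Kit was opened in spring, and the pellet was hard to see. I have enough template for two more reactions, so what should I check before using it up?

You most likely lost RNA during precipitation, given the faint pellet and good band.

1. If you kept the supernatant, chill it overnight at −20°C and spin at top speed for 30 minutes at 4°C. Remeasure your RNA after dissolving it thoroughly.
2. Transcribe the kit's control template, with the buffer warmed and fully dissolved. Poor yield means tired reagents, so replace them.
3. Check your template's concentration on a gel. Column salt or ethanol can inhibit SP6, so reprecipitate it if the control works but yours doesn't.

Then run a half-size reaction, assembled at room temperature, saving 1 µl before precipitation to compare with an equal fraction afterward. Use fresh RNase-free tips and water, although a faint smear is common. Your 4 µg is probably fine for injecting meanwhile.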